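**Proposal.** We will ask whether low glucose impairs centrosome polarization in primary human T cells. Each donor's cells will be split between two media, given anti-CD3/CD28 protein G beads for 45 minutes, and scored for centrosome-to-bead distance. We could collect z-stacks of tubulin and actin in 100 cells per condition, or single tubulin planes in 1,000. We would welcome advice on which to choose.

**Review.** Donor variation would be most reviewers' first objection, but splitting each sample between the media answers it. My concern is that the score assumes a boundary between the two objects being measured. If the outer object crosses that boundary, short distances become common without any directed movement of the inner one.

The boundary here is the plasma membrane, and primary human T cells can engulf these beads by 45 minutes. Internal beads would inflate apparent polarization. Should low glucose merely reduce uptake, you could report a polarity defect that doesn't exist, and a thousand single planes might never expose it.

Choose the z-stacks, and use cortical actin to locate every bead before measuring any distance. Report the fraction engulfed or deeply wrapped in each medium, since its frequency in your hands can't be assumed, and score only confirmed external contacts. If uptake is common, the cells left over may be unrepresentative. In that case, switch to a flat antibody-coated surface, as you should from the outset for any follow-up in Jurkat cells, which can engulf anti-CD3 beads efficiently.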